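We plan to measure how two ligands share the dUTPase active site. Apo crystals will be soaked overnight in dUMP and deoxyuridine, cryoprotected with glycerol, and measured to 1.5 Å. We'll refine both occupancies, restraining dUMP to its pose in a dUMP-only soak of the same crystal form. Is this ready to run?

You are imposing one component's pose on a mixture, and a wrong pose would spill into the occupancies and residual density. For that to happen, though, the reference must represent a different state from the one in your sample.

That arises when a triphosphate analogue is hydrolysed inside a crystal. Its product can keep a freshly inverted pose that soaked dUMP lacks, leaving a peak that mimics an intermediate. Such work needs a reference from the same co-crystals, aged to completion.

Your crystals contain no triphosphate to cleave. All their dUMP arrives ready-made from solution, just as it does in the reference. Go ahead with the soaked coordinates and refine the two occupancies as planned.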